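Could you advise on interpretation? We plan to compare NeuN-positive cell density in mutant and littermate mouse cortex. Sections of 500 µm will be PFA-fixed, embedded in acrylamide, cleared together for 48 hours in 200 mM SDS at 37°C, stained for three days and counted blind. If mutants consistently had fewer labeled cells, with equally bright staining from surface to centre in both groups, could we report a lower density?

Whenever a count follows a harsh preparation, I ask whether the treatment has run past its useful range and begun removing signal. In this kind of tissue, antibody labeling can become shallower by the third day in SDS, probably through epitope damage, so that cells are missed. Labs' findings vary, which is why clearing should be checked against staining depth instead of transparency.

That loss requires overlong clearing, however. Your 48 hours falls within the best range of one to two days, and the even staining you describe would itself supply the check.

So yes, you could report a lower density of NeuN-positive cells. Keep the schedule, count matched regions through the full thickness, and compare the groups with each animal as one replicate.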